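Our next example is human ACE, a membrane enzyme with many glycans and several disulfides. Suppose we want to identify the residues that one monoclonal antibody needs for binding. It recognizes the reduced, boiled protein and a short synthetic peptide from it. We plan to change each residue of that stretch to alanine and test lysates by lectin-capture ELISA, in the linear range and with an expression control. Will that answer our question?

Yes. Trouble arises when retained binding is taken as proof that a fold tolerates substitution. In hepatitis C envelope protein, mutants can pass this ELISA and still look misfolded by flow cytometry.

But our antibody binds denatured protein and a peptide. Its epitope is linear, and either format can identify the key residues of a linear epitope. We are making no claim about folding.

So run the ELISA as planned. Subtract mock, normalize to wild type, set aside poorly expressed mutants and report the positions where alanine sharply reduces binding.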